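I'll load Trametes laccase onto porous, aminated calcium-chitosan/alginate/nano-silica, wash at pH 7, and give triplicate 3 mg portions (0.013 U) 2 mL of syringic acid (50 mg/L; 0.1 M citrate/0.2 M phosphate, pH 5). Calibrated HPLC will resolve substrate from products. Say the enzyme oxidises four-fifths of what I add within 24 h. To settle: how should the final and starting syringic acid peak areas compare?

Peak area is proportional to dissolved syringic acid, so oxidising four-fifths should leave one-fifth of the starting area, corresponding to a fall from 50 to 10 mg/L.

Adsorption could make the peak smaller still. Syringic acid is mostly anionic at pH 5, and the porous support carries protonated amines. With only 0.1 mg of substrate per tube, uptake by 3 mg of carrier could matter in plain water. Here, though, substrate starts at about 0.25 mM and competes with a several-hundredfold excess of citrate and phosphate. Those ions, especially multiply charged citrate, should dominate the cationic sites, and the hydrophilic support offers little else to bind a small, polar phenolic acid strongly. Uptake should therefore be minor beside the enzymatic loss. Products are resolved, so they won't inflate the remaining peak.

The simple expectation holds. At equal dilution and injection volume, the final syringic acid peak should be about 20% of the starting area, a fivefold drop.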